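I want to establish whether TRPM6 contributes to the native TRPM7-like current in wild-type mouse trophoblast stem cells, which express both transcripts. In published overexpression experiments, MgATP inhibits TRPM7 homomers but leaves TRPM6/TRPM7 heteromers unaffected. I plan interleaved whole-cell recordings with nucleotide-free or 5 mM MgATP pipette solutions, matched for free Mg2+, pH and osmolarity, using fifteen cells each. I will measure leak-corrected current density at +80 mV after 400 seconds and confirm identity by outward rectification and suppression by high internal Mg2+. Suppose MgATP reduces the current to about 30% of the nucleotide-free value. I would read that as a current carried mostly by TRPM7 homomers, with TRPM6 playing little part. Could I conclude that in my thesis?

The measurement is the fraction of outward current remaining with MgATP, compared across two groups of cells. It registers nucleotide sensitivity, and subunit composition has to be inferred from that.

Matching free Mg2+, pH and osmolarity removes the obvious alternative causes of inhibition, while interleaving and leak correction address drift and seal artefacts. Rectification and suppression by Mg2+ establish a TRPM7-like current, but both homomers and heteromers have those properties. A fall to 30% can therefore be accepted as real without yet identifying the channels.

If native heteromers are completely resistant, they carry at most 30% of the nucleotide-free current. That resistance, however, comes from overexpression, where subunit ratios, binding partners and phosphorylation may differ from those in trophoblast stem cells. Nothing in this design tests it in native channels. If heteromers there were only partly protected, retaining 40% of their current while homomers were fully inhibited, they could carry 75% of the starting current and give exactly the same result. A uniform population of TRPM6-containing channels inhibited by 70% would also fit.

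Even granting complete resistance does not show that TRPM6 plays little part. The surviving 30% could be entirely heteromeric, and intact cells contain millimolar MgATP. TRPM6 could then support nearly all the current under the more physiological condition. Equally, the remainder could be incompletely inhibited homomers. The same reading thus fits both a negligible and a dominant contribution, and more wild-type cells would not separate them.

The proposed conclusion does not follow. The thesis can state that the native current is inhibited by about 70% by 5 mM MgATP, leaving the role of TRPM6 open. To establish that role, repeat both pipette conditions after verified TRPM6 knockout or knockdown alongside matched controls, comparing current density and MgATP sensitivity.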